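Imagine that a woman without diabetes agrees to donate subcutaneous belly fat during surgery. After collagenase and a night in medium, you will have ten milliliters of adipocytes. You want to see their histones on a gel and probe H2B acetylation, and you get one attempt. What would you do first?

Most of you would isolate nuclei. With these cells, that gives an unpredictable harvest. Go directly into acid and you collect two to three times the protein, with most of the H2B and essentially all the H3. Judged by staining, about two-thirds is histone.

So homogenize in 0.33 molar sulfuric acid, spin lightly and take off the oil. Everything underneath, pellet included, rotates for two hours in the cold. Ultracentrifuge, then precipitate the dissolved protein with 25% trichloroacetic acid. For your one attempt, add acid first and remove fat second.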